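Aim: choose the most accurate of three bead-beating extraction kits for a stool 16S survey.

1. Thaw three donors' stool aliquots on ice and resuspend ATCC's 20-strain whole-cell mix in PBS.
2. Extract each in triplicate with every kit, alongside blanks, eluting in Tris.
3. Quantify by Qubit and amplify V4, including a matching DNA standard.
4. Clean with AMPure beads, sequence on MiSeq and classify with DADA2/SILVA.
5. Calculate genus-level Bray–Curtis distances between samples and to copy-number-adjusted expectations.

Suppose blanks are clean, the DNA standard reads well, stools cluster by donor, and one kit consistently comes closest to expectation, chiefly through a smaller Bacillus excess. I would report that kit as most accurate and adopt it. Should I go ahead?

Clean blanks make reagent contamination an unlikely source of the Bacillus excess, and the well-behaved DNA standard argues against primer bias, misclassification or a faulty copy-number adjustment. Clustering by donor is reassuring but cannot rank the kits, since differences between people can survive substantial extraction bias.

The harder question is whether the expected composition describes the DNA actually present in the whole-cell vial. That mixture is balanced by cell number, whereas sequencing reflects genome copies. Bacillus can form chains and spores that complicate counting, and growing cells carry extra copies of the chromosome near its origin, where many rRNA operons lie. Adjusting for operons per genome corrects none of this, and a separately blended DNA standard cannot reveal it.

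The direction of the error therefore matters. Extraction cannot create Bacillus DNA, so an excess means either that other organisms were recovered less efficiently or that the vial holds more Bacillus template than assumed. In the first case, the apparent winner may really lyse the other organisms better. In the second, it may simply lyse Bacillus poorly, cancelling an error in the reference. Such a kit could underrepresent the tough Gram-positive cells and spores in stool. Bray–Curtis distances on proportions cannot separate these explanations, and both would reproduce consistently.

There is a substantial risk that the ranking rewards incomplete lysis, so the kit should not yet be reported as most accurate. First, recalculate the distances with Bacillus removed and the remaining genera renormalized. Second, measure absolute Bacillus recovery per unit input by qPCR on the existing mock extracts. Adoption is reasonable if the kit matches or beats the others on the remaining genera without recovering less Bacillus. It is fairly certain that the present result is ambiguous, although the kit may still prove best.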